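Read hastily, three evolutionary trees that put a lake bacterium in the same genus look like three pieces of evidence. But all were calculated from one alignment of sequences. Where only a few bases separate genera, a slight error in that alignment can send every tree to the wrong name.

Or take a blood culture that looks empty under two different stains and then grows yeast. Each stain needs cells in the drop on the slide, and sparse or clumped yeast may not be there. In both examples, we changed the test and kept the step that could fail.

Now let's design an experiment.

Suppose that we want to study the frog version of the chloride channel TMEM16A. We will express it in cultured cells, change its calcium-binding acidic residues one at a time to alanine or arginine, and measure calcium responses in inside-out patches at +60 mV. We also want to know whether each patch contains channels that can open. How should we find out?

Notice that we are altering the very part through which we'd ordinarily detect the protein. Any checks routed through that part are liable to go wrong together. You might suggest more calcium, and then strontium. But both ions seek oxygen ligands, so the damaged site is probably our bad alignment, and a working channel could become our overlooked yeast. We would report that it never reached the membrane.

We can't repair the site as we would an alignment, so we need the activator that cares least about the damage. Don't choose by potency on wildtype. In mouse TMEM16A, cadmium is about a thousand times weaker than calcium, yet at millimolar levels it opens mutants that 10 mM calcium or strontium cannot, with no cysteine added. Perhaps it needs fewer ligands, or perhaps it binds elsewhere.

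For the frog channel, that is only a lead, and cadmium blocks some channels. So screen chemically different ions on wildtype and your worst mutants, including 10 µM to 10 mM CdCl₂ without chelators. Check washout and untransfected patches, and then apply the least affected activator after every calcium series.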